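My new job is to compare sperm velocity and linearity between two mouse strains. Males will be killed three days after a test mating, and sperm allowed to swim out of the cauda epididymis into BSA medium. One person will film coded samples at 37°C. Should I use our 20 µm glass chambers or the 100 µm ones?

Observer bias would be the usual objection, but the samples are coded.

I am also tracking cells next to glass, where any that become anchored can keep beating and be mistaken for poor swimmers. For that to matter, a fair share must adhere. Ejaculated mouse sperm do so even in BSA, about three quarters of them when fresh, probably because gland secretions alter them. They need a nonadhesive surface tested on fresh ejaculates.

These males will have mated, but the sperm I collect will come straight from the cauda, never having been ejaculated. In albumin, such sperm seldom stick. So I'll use uncoated glass and our normal medium, and choose the 100 µm chambers, which give the long mouse flagellum more room to beat.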